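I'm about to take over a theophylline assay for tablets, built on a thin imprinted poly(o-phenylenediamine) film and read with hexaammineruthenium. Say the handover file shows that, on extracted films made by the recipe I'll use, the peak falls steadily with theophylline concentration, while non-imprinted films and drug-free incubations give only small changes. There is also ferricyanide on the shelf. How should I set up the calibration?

I'll keep hexaammineruthenium and read its peak before (I₀) and after (I) each standard. Probe choice goes wrong when a probe is blocked by the freshly grown film but hardly notices rebinding once the template is out. My file already describes extracted films, and their response follows concentration well beyond both the non-imprinted and drug-free controls. That is exactly the evidence on which a probe should be chosen. I'll plot (I₀ − I)/I₀ against log theophylline concentration and move on to the tablets.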